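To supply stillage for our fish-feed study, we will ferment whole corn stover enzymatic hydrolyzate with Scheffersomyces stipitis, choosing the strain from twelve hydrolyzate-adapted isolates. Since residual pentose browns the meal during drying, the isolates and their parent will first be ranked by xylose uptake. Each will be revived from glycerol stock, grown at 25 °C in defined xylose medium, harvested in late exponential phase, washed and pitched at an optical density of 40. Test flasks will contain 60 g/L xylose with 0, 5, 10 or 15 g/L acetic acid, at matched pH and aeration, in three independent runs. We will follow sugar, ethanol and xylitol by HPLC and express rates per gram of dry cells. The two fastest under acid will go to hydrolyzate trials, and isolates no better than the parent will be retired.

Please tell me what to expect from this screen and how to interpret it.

At this cell density I would expect rapid xylose use without acid, probably with little separating the strains. Differences should emerge at 10 and 15 g/L, depending strongly on the pH chosen. An isolate that leads everywhere is a faster fermenter, while one that retains more of its own acid-free rate is more tolerant.

The comparison with the parent looks fair. Adaptation may have changed cell size and hence biomass per unit of optical density, but rates per gram largely correct for that. Harvesting at the same phase evens out differences in revival. Oxygen will be limiting, but similarly so across flasks, and the ethanol and xylitol yields will help show whether fast uptake reflects productive fermentation.

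My concern is the retirement rule. These cells arrive with their xylose enzymes induced and never meet glucose. In whole hydrolyzate they will consume glucose first, then have to induce xylose metabolism amid accumulated ethanol and acetic acid. S. stipitis can lag or stall at that transition, leaving the very pentose that browns your meal. An isolate whose adaptation eased the switch could tie with the parent here and be discarded, while your winner could stall in production. I cannot tell whether these twelve differ in that respect, but their history makes it plausible.

Run the screen with one added condition for every strain, containing glucose, xylose and acetic acid at your hydrolyzate's concentrations and pitched at the intended production density. Choose the two finalists by how soon they reach low residual xylose in those flasks, using the xylose-only series to explain their acid tolerance, and retire only isolates that fail to beat the parent in both tests.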